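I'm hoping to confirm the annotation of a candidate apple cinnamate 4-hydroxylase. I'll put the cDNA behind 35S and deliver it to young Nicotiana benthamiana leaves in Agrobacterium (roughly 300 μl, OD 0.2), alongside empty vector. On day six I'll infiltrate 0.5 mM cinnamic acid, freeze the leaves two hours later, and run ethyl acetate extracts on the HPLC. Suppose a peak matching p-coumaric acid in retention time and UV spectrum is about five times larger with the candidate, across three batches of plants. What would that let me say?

The cinnamic acid first enters the apoplast, where it meets surviving Agrobacterium. Because 35S can be weakly active in bacteria, conversion there deserves consideration. Any native bacterial activity is shared with the empty vector, however, so the excess would require bacterial expression of the candidate. Cinnamate 4-hydroxylase is a membrane-bound P450 that needs a compatible reductase, and leaky expression without its usual partner is very unlikely to outproduce the leaf severalfold.

As a weak acid, the substrate then passes readily into plant cells, where it can be conjugated or hydroxylated by either the candidate or the leaf's own enzyme. The empty vector measures that native contribution, including its stimulation by infiltration. The p-coumarate formed can move on through its CoA ester to chlorogenic acid, flavonoids and wall material, or become glucose conjugates. Ethyl acetate recovers the free acid, best from an acidified sample, and leaves most polar conjugates and wall-bound products behind. The peak is therefore the free pool remaining at two hours. These losses operate in both treatments and can change the ratio, but would not create a fivefold difference unaided.

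The candidate could in principle enlarge that pool indirectly, by inducing the host enzyme or slowing downstream consumption. That would require a protein already resembling cinnamate 4-hydroxylase to lack the predicted activity while reproducibly raising exactly the predicted product by another route, which is much less likely than direct catalysis. At the detector, matching retention time and UV spectrum give reasonable identification, since the ortho and meta isomers have distinguishable spectra.

The result would support the annotation: expressing the apple cDNA increases p-coumaric acid accumulation about fivefold in cinnamate-fed leaves, as expected of a functional cinnamate 4-hydroxylase. That figure describes product accumulation and should not be presented as a fivefold catalytic rate. Kinetics, substrate range and the gene's role in apple remain separate questions.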